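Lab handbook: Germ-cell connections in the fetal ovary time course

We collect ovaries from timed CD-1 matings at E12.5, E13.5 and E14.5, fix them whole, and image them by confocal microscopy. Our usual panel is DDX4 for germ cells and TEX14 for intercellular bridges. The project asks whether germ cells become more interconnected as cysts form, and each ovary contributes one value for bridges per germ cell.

Most people would start by counting TEX14 rings. However, TEX14 accumulates after bridges form, marking roughly half at E12.5 and nine in ten at E14.5. That alone can nearly double the count.

1. Add RacGAP (RACGAP1) to the panel, because it also marks young bridges.
2. Use z-steps of 0.5 µm or less, because bridges are only about 1 µm wide.
3. Hide TEX14 and count RacGAP rings or side-view bars joining two germ cells (B). Requiring both markers would lose the young bridges again.
4. Confirm each position in three dimensions, ideally with a membrane stain, because RacGAP also labels midbodies and remnants.
5. Reveal TEX14 and score it as absent, partial or complete. Count partial and complete bridges as positive (T), because early labeling is patchy.
6. Count germ cells (N) in the same volume. Report B/N as abundance and T/B as maturity, so that the two cannot be confused.

The expected fractions rest on limited evidence, so measure T/B at every age and in every genotype.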